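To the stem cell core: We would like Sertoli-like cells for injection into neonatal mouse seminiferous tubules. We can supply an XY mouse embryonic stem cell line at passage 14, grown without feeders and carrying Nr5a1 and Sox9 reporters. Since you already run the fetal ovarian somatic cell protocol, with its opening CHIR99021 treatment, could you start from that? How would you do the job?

We can, although it means using one opening sequence for two rival cell types. The push that brings cells to a branch point isn't necessarily neutral about the branch, and its effect may survive a medium change. Here CHIR99021 activates WNT to induce Nr5a1, and perhaps feminizes the cells too, though that is unproven. Run unchanged, our protocol would send you Foxl2-rich cells with little Amh, despite their Y chromosome.

We would keep days 0 to 4 as they are, since you need that induction. On day 4 we'd switch to medium containing 20 μM IWR1, a WNT inhibitor, together with the normal 20 ng/mL BMP4 and 2 ng/mL FGF9. You might expect us to drop BMP4, which favours the ovary in embryos, but functional Sertoli-like cells form in its presence, and blocking it is untested. We'd use 10% KnockOut Serum Replacement, which is reportedly better than 15%.

Please schedule your injections for around day 8, when we'll sort the Nr5a1-high, Sox9-high, PDGFRα-negative cells for you.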